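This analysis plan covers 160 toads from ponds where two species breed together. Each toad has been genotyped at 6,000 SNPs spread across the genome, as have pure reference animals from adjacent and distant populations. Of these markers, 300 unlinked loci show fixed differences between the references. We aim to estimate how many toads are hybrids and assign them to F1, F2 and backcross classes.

False hybrids are a serious concern with about ten microsatellites, where chance sharing of allele lengths can lead NewHybrids to mislabel perhaps a tenth of pure animals. Such calls need testing against simulated error, other programs, changed samples and ideally SNPs. Our data already contain hundreds of diagnostic SNPs, so a few coincidental matches cannot drive an assignment. We will therefore run NewHybrids on the 300 loci with the references, check convergence, and accept well-supported classes as usual. We will report the hybrid proportion with its confidence interval.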